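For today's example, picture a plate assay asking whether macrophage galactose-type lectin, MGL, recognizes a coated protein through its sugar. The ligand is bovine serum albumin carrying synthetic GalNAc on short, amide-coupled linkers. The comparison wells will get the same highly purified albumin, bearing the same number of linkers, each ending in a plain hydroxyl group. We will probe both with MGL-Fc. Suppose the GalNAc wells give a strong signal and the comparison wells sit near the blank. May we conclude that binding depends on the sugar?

The color in each well comes from receptor that stays attached through the washes and is then found by an enzyme-linked antibody. A difference in color between two coatings therefore reflects whatever distinguishes those coatings, and so we ask how the comparison protein was made.

Trouble arises when someone makes it by treating a glycoprotein with periodate. That reagent cuts vicinal diols into reactive aldehydes and leaves other sugar residues standing, so the product is a new ligand. With keyhole limpet or Fissurella hemocyanin on a plate, it actually increases MGL binding, even as mannose receptor binding falls. Perhaps inner galactose becomes accessible, or perhaps aldehydes and crosslinks are responsible. In that setting you need native, oxidized and PNGase F-treated protein alongside one another.

Now look at our comparison protein. Bovine serum albumin is not a glycoprotein, and these linkers never received a sugar. Nothing has been oxidized. There is no inner galactose to uncover, and there are no periodate-generated aldehydes or crosslinks. This really is a sugar-free control, and we can use it in the ordinary way.

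First, coat the two albumins at equal concentration overnight at 4 °C, leaving some wells with buffer alone as blanks. Wash and block. Next, add MGL-Fc at 1 μg/ml in Tris-buffered saline with 10 mM calcium chloride, since this lectin needs calcium, and leave it for two hours at room temperature. Wash, add enzyme-conjugated anti-IgG, wash again, develop and read. Finally, average the replicates and subtract the linker-only signal from the GalNAc signal.

With the readings we supposed, nearly all of the signal above the blank survives that subtraction. Report the difference as GalNAc-dependent binding, and conclude that MGL recognizes this conjugate through its sugar.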